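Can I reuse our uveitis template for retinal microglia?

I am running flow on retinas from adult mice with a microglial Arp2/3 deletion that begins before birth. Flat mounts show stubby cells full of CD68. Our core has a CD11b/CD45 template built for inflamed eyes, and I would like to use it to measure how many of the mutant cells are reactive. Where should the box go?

The usual box follows reactive cells toward brighter CD11b and CD45, but it could miss your most altered microglia. After developmental Arp2/3 loss, they can stay CD45-low and separate into CD11b-high and markedly CD11b-low populations, despite abundant CD68.

Display all live, single CD45-low cells lacking CD3, CD19, Ly6C and Ly6G before applying any CD11b cutoff. If two groups appear, keep both and report low/(low + high) per mouse as the CD11b-low fraction. Support comes from just one model, so check your flat mounts by scoring CD11b among PU.1-positive retinal cells.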